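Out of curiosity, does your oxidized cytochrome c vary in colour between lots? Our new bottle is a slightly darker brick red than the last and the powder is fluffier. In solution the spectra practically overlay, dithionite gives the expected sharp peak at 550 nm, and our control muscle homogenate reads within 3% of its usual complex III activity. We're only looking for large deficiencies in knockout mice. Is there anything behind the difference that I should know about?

Lots do vary like that, and nothing you describe suggests a problem. Shade and fluffiness mostly reflect freeze-drying, which changes how the powder packs and scatters light. Your matching spectra, clean reduction and control within 3% show that it works, so go ahead with the knockouts. Just note the lot change and let the bottle reach room temperature before opening, since the powder picks up moisture.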